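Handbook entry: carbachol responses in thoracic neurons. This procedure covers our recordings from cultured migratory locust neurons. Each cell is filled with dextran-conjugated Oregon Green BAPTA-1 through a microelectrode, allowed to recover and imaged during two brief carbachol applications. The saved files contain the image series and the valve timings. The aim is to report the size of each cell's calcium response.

1. Check how the dye entered. Cultured locust neurons sequester and expel several bath-loaded acetoxymethyl (AM) ester indicators, so bulk loading calls for Cal-520 AM and an ionophore check. These cells received an injected dextran, which is well retained in the cytosol, so keep the existing dye.

2. Subtract background from every frame, because stray light reduces the apparent fractional change.

3. Calculate ΔF/F = (F − F₀)/F₀, using resting fluorescence as F₀, to allow for unequal filling.

4. Report each peak minus its prestimulus value, which isolates that application's effect.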